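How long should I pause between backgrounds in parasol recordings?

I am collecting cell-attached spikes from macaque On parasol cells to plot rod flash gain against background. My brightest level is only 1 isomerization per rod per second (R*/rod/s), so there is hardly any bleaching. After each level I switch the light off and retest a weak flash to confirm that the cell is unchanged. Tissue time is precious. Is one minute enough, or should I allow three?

Neither pause is known to be enough. With the light off, the circuit suppresses small responses, leaving gain a little below its maximum and dependent on flash strength. Previous light seems to reduce that suppression even when bleaching is trivial, and the recovery time has not been pinned down. A deteriorating cell could therefore look unchanged in your retest.

Spend those minutes at about 0.05 R*/rod/s instead, where weak responses scale linearly. Finish your dark flashes, at several strengths, before the tissue sees any background. Then go directly to 0.05 and return there after each test level, always with the same flash. That level is customary rather than optimized, so confirm that it gives linear, repeatable responses.

Calculate gain as baseline-subtracted spike count divided by flash strength, using each trial's own baseline. At dim levels gain settles in seconds, although maintained firing can wander for minutes. Remove segments where gain at 0.05 stays shifted beyond trial noise. If you plot relative to darkness, use your original dark block alone and give its flash strength.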